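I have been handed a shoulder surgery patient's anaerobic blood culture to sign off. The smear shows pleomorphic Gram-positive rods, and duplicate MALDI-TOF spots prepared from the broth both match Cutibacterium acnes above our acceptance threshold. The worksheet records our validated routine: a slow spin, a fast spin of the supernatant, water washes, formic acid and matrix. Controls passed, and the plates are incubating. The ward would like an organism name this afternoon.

I should release C. acnes through our normal preliminary reporting procedure. The duplicates agree, the controls passed and the smear fits.

The species did make me pause, because it can vanish from direct preparations. That happens after two minutes in Brij 97/CAPS at pH 11.7 followed by filtration, reportedly because the buffer breaks the cells and their contents wash away. Its thick wall is no assurance, and meningococci often suffer too. Findings are inconsistent across laboratories, so if we adopted that chemistry I would check each target species in seeded bottles myself.

Our worksheet, though, shows cells collected by spinning and washed in water. There was no alkaline detergent to damage them and no filter to lose them through. I also have good spectra in hand. A buffer-versus-saline recovery check would tell me nothing about this specimen.

I will phone the ward now and compare the anaerobic colonies when they grow, as I always do, since a direct result usually names only one member of a mixture.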